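An HIV researcher would assume that a late harvest counts integrated virus just as fairly as an early one. Yet in dividing T cells, those expressing viral genes are probably outgrown, so untreated cultures lose copies and an inhibitor that also silences the virus looks weak. Growth changes who gets counted.

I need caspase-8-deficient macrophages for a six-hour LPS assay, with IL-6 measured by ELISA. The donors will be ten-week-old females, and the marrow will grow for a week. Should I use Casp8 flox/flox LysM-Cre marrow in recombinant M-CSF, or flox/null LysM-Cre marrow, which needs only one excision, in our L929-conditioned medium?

My cells also multiply under a handicap before I measure them, which favours any that avoid it. Early progenitors need caspase-8, so a single excision may kill them, leaving undeleted cells to take over as the silent T cells do. I could wrongly conclude that caspase-8 barely affects IL-6.

Harvesting early won't serve here, because the cells must differentiate. I'll take flox/flox marrow in 100 ng/mL recombinant M-CSF, which can give deleted macrophages without blocking necroptosis, perhaps because complete loss comes later. Neither that timing nor the dose has been tested separately, and labs report mixed results. I'll pilot the whole combination beside Cre-negative littermates, checking deletion by PCR and immunoblot on day 7.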